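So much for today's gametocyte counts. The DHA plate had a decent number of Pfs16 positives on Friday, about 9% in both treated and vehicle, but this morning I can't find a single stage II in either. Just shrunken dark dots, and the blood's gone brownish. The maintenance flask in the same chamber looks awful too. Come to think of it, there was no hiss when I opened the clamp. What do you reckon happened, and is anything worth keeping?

It sounds as though the chamber lost its gas over the weekend, or never got it on Friday. If it normally hisses, silence points to a leak, and without CO2 the medium turns alkaline while oxygen rises to room levels. That fits shrunken parasites and deteriorating blood. With vehicle and maintenance cultures hit too, DHA isn't the culprit.

I'd check these in order:

- Look for a pinched O-ring, cracked tubing or a loose clamp. Gas the empty chamber, leave slight positive pressure and brush soapy water over the joints. Replace whatever bubbles, and check that the cylinder is the right mix and actually flowing.
- Check the incubator log and put in an independent thermometer, since overheating also kills parasites and browns blood.
- Look for low well volumes and an empty water dish, which would mean drying. Cloudy medium or bacteria on the smear would instead mean discarding the cultures and their shared medium.

The plate is finished, as any survivors wouldn't give trustworthy counts. Keep Friday's slides and numbers, which predate the failure. They show about 9% in both arms, so no sign of induction in this run, and the stage II count should be recorded as lost rather than zero.

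The flask is worth one try if it's uncontaminated and a smear shows any intact rings or trophozoites. Spin it down, resuspend in fresh warm medium with fresh red cells, gas it and smear every other day for a week. Thaw a vial today regardless, and use that for experiments once it has grown normally for two or three cycles, because recent stress can shift baseline conversion.

Before trusting the chamber again, confirm that it holds gas overnight. Individually gassed, plug-seal flasks or a candle jar will cover you meanwhile. For the repeat, arrange weekend feeds, since dense cultures can crash by Monday even with good gas, and keep a backup flask in a separate container.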